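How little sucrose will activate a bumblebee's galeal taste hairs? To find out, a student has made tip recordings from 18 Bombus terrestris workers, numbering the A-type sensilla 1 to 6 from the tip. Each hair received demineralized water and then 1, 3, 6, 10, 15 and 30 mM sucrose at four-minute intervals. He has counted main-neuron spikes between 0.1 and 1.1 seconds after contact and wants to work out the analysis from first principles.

Half of these recordings come from sensilla 4–6, which fire more to water than 1–3 do. Since water spikes cannot be sorted from the main sugar neuron's, the expected count for hair h at concentration c is

R(h,c) = S(h,c) + B(h)f(c).

Here S is sugar-driven firing, B is the water response and f is the fraction of it that survives. For nonstimulating sugars, f falls from one to nearly zero above about 10 mM. If sucrose acts similarly,

R(h,c) − R(h,0) = S(h,c) − B(h)[1 − f(c)].

The difference thus understates sugar firing by up to B, which can raise the threshold. Raw counts include water spikes and can lower it. An additive position term fails because the error is a product of position and concentration effects.

The remedy is to make B small, so **analyze only sensilla 1–3 in all 18 bees**. Fit `spikes ~ concentration + (1|bee) + (1|bee:hair)` with categorical concentration. Give the lowest dose exceeding water after multiplicity adjustment and the dose just below.

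The threshold shift is unquantified and the positional evidence is narrow. His blanks can verify B, and a lactose series can approximate f.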